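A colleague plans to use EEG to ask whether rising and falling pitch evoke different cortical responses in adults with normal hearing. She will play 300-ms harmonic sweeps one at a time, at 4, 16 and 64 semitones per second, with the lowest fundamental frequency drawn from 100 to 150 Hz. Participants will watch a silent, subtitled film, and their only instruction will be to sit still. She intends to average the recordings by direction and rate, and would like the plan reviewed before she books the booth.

Most people would begin by playing single sweeps in random order and averaging by direction, and here that is correct.

Single sweeps cause trouble when a listener has to call each one "up" or "down". Answers to shallow sweeps then depend partly on overall pitch height, even when height is randomized, so the score blends sensitivity with bias. An odd-one-out task largely removes that problem. Her participants, however, are watching a film and give no answers. Each epoch is classified by the sound that was played, so there is no choice for height to sway, and a three-sweep trial would only lengthen the session.

She can follow the usual steps.

1. Make each fall cover the same frequencies as its matching rise, with equal level and identical onset and offset ramps, so that the conditions are acoustically comparable.
2. Use the same set of base frequencies for both directions at every rate, with equal numbers of trials.
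3. Shuffle the order and jitter the silent intervals, so that neither the next sound nor its timing is predictable.
4. Send a trigger at each onset that identifies direction and rate, and verify its timing against the audio.
5. Filter the recording, cut it into epochs, subtract the prestimulus baseline and reject artifacts by the same rules in all conditions.
6. Average within each participant by direction and rate, checking that similar numbers of epochs remain.
7. Compare amplitudes and latencies within participants, at electrodes and in time windows chosen beforehand.

The result will describe how the evoked response differs between these rising and falling sounds, which is what she wants to know. I recommend that she book the booth and present the sweeps singly, as planned.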